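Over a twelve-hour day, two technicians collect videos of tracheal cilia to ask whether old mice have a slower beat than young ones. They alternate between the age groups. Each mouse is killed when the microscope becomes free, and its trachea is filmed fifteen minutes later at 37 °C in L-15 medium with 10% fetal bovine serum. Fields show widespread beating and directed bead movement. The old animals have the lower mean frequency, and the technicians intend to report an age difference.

Start by writing each reading as F = A + D(t) + e. Here A is the animal's frequency when its tissue is fresh, D(t) is the change after time t in the bath, and e is measurement error. Subtracting the group means gives the age difference, plus any difference in D, plus noise.

The D term matters when excised trachea waits for hours. It becomes negative in salts lacking glucose and positive in glucose-containing saline or serum-supplemented L-15, where it can reach roughly a quarter to a third of the starting value. Unequal waiting times can then imitate a biological effect, and both the bath and the timing need attention.

In this experiment, t is fifteen minutes for every trachea. The twelve hours describe the technicians' shift, and no tissue spends that time outside an animal. D is consequently small and shared, so it drops out of the subtraction.

The ordinary analysis is correct. They should average fields within each mouse, compare the age groups, and report the difference with its confidence interval. Their medium and schedule need no change.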